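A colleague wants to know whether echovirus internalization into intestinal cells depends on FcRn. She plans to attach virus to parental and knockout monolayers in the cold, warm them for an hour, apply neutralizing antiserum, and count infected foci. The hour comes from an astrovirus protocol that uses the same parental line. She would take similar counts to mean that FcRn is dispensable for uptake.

Similar counts at one hour could hide a real delay, because both lines might have finished escaping the antiserum, or neither might have properly begun. Timing varies widely. In BEAS-2B cells, most bound infectious human metapneumovirus is beyond antiserum within 10 minutes. In Caco-2 cells, one human astrovirus needs about an hour to reach half-escape with one monoclonal and two hours with one serum, both later than its measured genome release. Echovirus could be fast or slow, so she should find out as follows.

1. Bind virus to untreated parental cells in the cold and wash off the unbound inoculum.
2. Warm pairs of wells for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes. Give one well antiserum and its partner medium, keeping dilution, temperature and exposure time fixed.
3. Calculate E, the foci with antiserum divided by the foci without it.
4. Inspect time zero. If many foci remain, use stronger or different antibody, or eliminate accidental warming, and start again.
5. Add earlier times if the first warmed sample exceeds 0.5. Add later ones if the last is below 0.5 or still rising.
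6. Take the neighboring times t1 and t2 on either side of 0.5, and calculate the half-time as t1 + (t2 − t1)(0.5 − E1)/(E2 − E1).
7. Sample both lines around that time with an identical antiserum step, extending the knockout series as needed. Provided the knockout yields enough foci to count, divide its half-time by the parental value.
8. Check that fold change with an entry assay that needs no neutralizing antibody. For astrovirus, FcRn loss slows monoclonal escape and genome release alike, nearly threefold, but she must establish such agreement for echovirus.

She should report escape times, since a clean zero shows only that the antiserum neutralizes bound virus, and should repeat the curve after any reagent or procedure change. My recommendation is to hold the knockout plates until the parental curve has set the schedule.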